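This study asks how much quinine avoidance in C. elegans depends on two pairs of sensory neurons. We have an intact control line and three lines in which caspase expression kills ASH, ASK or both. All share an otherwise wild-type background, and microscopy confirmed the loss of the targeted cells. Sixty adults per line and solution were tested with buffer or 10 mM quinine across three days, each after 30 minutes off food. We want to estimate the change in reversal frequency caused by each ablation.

We will compare the lines at the single matched time already collected.

One waiting time can mislead when strains lack signaling inhibitors such as RGS proteins. Those mutants pass from poor avoidance to hypersensitivity, apparently as food deprivation dampens excess signaling in ASH. The change takes about 30 minutes in rgs-2 or rgs-3 mutants and 45 to 60 in the double, so such comparisons need at least an hour's time course with wild type throughout. Our lines retain their inhibitors and differ by missing cells. Further waiting cannot restore output from a dead neuron, so that concern does not apply.

For each line, we will calculate the fraction reversing within four seconds of contact and subtract the intact control's fraction, giving a 95% confidence interval for the difference. Buffer responses will be reported alongside as a check on background reversals. We will fit a logistic regression to the quinine responses with line and day as factors. Reduced responding will be interpreted as impaired avoidance of 10 mM quinine at 30 minutes off food.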